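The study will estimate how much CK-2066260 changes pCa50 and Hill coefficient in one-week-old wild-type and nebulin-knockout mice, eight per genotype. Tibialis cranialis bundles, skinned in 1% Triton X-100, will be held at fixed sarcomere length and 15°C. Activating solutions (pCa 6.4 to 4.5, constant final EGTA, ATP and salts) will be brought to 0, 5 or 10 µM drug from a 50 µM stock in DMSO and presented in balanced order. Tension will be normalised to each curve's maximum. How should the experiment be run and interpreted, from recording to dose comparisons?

Suppose we obtain smooth, reversible, dose-dependent shifts that prove wrong. Balanced order covers rundown, and EGTA, ATP and salts are constant, so we work back to the dilution. Reaching 5 and 10 µM from a 50 µM stock requires 10% and 20% DMSO.

At 1%, matched across solutions, DMSO would be a minor concern. At 10 to 20%, it is likely to depress force and alter cross-bridge behaviour and calcium sensitivity, possibly differently without nebulin. Solvent would rise in step with drug, and normalising each curve would hide the lost force. Matching everything at 20% would only measure the drug in perturbed muscle.

So we first check whether the stock was meant to be 50 mM. As written, the design cannot isolate the drug's effect. We need at least a 1 mM stock, with every solution, including zero drug and relaxing solutions, at the same DMSO concentration of 1% or less.

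We then record plateau minus passive tension, retain absolute maxima, and confirm washout. We include a relaxed baseline and add points above pCa 6.4 if sensitisation truncates the curve's foot. Finally, we fit each curve, compare within-bundle changes in pCa50 and Hill coefficient against vehicle, and test dose by genotype with mouse as the unit.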